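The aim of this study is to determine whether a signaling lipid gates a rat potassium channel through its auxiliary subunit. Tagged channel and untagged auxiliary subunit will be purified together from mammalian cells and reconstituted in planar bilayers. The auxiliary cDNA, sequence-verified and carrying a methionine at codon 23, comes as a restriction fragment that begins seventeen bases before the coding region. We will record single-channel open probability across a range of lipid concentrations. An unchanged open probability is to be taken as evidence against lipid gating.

That interpretation will apply only after the auxiliary subunit is shown to be full length. Inherited upstream bases can leave most of a subunit N-terminally shortened, apparently through initiation further along. It may still join the channel while losing its regulatory role, so normal copurification and clean recordings would not expose the problem.

We will therefore drop the seventeen bases by PCR, placing a Kozak element directly before the native start, with codon 2 unaltered and no N-terminal tag. A reference construct will begin at codon 23. Sequencing of each will span the promoter through the downstream junction.

Before reconstitution, the complexes will be compared on one gel. The test subunit must run as a single band roughly 2.4 kDa above the reference, calculated as 22 residues at 0.11 kDa. Unclear results will go to mass spectrometry.

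Baseline open probability and lipid response will be recorded for channel alone, full-length complex and reference complex. Three matching curves will trigger direct verification of the terminus before any negative conclusion. These steps are precautionary, since the effect is sparsely documented and many leaders are benign.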